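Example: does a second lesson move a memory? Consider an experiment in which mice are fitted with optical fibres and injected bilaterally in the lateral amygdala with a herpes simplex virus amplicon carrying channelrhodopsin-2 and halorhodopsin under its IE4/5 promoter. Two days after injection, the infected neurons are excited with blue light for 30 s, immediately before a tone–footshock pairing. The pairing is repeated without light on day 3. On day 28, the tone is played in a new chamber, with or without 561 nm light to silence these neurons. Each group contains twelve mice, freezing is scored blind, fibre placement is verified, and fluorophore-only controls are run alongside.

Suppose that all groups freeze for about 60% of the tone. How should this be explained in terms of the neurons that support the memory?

I am tempted to reason that blue light recruited the infected neurons into the first memory, and that the second pairing moved it elsewhere or built a redundant copy. That requires the 561 nm light to have silenced those neurons on day 28, so I first need to ask whether they still contain halorhodopsin.

Expression from an HSV amplicon under IE4/5 is brief. It peaks at roughly two to four days and largely disappears within one to two weeks. The blue light falls inside that window, but the test falls well beyond it. Enough opsin would have to survive for weeks after transcription had subsided to suppress firing throughout a tone, which is very unlikely.

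Would the controls expose this? The fluorophore-only mice account for surgery, infection and heating by light, but they are meant to differ from the experimental mice by having a working opsin. By day 28, that difference has gone. Loss of expression doesn't cancel between groups, because it removes the treatment from one and changes nothing in the other. Correct fibre placement shows only where the light went.

I also wonder whether freezing is too saturated to reveal an impairment, but 60% leaves ample room for a fall, so that is a minor concern.

I would therefore draw no conclusion about which neurons support the memory. The likeliest explanation is that nothing was silenced, and the original neurons could still be essential. To find out, I would test around day 4 or 5, including a single-pairing group to show that silencing reduces freezing. For day 28, I would use the HSV to deliver Cre alongside channelrhodopsin, switching on a durable, Cre-dependent inhibitory opsin in the same cells, and confirm expression and suppression of firing at that time.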